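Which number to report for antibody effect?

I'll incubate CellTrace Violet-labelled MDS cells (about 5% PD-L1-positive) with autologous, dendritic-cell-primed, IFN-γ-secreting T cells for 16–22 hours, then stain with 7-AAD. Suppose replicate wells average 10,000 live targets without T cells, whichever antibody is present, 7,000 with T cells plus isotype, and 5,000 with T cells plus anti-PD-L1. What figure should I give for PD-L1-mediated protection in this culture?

An MDS cell entering this culture probably carries little PD-L1, so its first encounters with primed T cells are largely unprotected. If most killing finished in those first hours, blockade would have little to act on, and the assay could understate protection. However, the T cells release IFN-γ within a few hours of recognition, and it reaches neighbouring targets as well as those under attack. Surface PD-L1 typically rises over roughly 6–12 hours, while killing by a mixed primed population continues through repeated contacts. The initial 5% therefore need not describe the cell for most of the incubation. Timing would seriously obscure the effect if few targets survived to respond, but 70% remain with isotype, and blockade removes another 2,000. Some early deaths may escape PD-L1's influence, but that is part of what happens in this culture and needs no correction.

The same cell also spends the night exposed to antibody, which could conceivably harm it directly. To explain the result, that would have to remove 2,000 targets, yet wells without T cells hold 10,000 with either antibody. Fc-dependent killing would require an Fc-active antibody and appreciable numbers of effectors such as NK cells in the T-cell preparation, and nothing described suggests this. At harvest, a target killed earlier is either 7-AAD-positive or has disintegrated, and counting the remaining live violet cells accounts for both fates.

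Specific killing is thus (10,000 − 7,000)/10,000 = 30% with isotype and (10,000 − 5,000)/10,000 = 50% with anti-PD-L1. The figure to report is 20 percentage points of PD-L1-mediated protection over the 16–22 hours, with both killing values alongside it. Expressed in relative terms, PD-L1 prevents 40% of the killing seen under blockade (2,000 of 5,000 deaths).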